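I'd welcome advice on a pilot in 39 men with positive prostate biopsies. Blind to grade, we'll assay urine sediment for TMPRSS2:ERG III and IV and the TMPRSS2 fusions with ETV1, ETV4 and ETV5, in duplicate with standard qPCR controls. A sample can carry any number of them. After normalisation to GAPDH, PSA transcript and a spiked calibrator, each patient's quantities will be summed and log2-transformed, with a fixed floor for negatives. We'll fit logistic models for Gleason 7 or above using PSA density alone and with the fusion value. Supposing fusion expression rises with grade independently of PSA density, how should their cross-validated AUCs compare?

I first wonder whether the fusion value preserves the supposed grade signal. Summing before taking logs accommodates any combination of fusions, and the floor keeps negatives in the analysis. ERG transcripts will probably dominate the sum, which is reasonable because they are much the commonest. Perhaps half the men will sit at the floor, including some with high-grade cancer. That limits the gain, but PSA density still ranks those men, and the fusion value adds information among the rest.

Then I consider whether fitting another coefficient costs more than it contributes. With 39 men, the smaller outcome group has at most 19, which is thin but workable for two predictors. A weak signal could be lost, whereas a moderate independent one should usually survive cross-validation. Each AUC will have a standard error of roughly 0.08 to 0.09, so even a real improvement may be statistically inconclusive.

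Under your supposition, I expect PSA density plus the fusion value to have the higher cross-validated AUC, perhaps by roughly 0.05 to 0.1 if the association is moderate. I would compare the models on identical folds and report the paired difference with its interval, recognising that a pilot this small could show a tie or slight reversal by chance.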